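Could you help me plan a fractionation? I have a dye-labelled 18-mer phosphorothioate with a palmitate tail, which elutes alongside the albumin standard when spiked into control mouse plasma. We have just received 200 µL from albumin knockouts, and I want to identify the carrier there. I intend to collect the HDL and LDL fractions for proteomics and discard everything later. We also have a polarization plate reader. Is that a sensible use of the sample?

An albumin-sized peak can contain several carriers, because the phosphorothioate backbone binds proteins independently of its lipid. Histidine-rich glycoprotein (HRG) is one such protein, scarce but binding at low-nanomolar concentrations. Your signal may therefore stay at 60–80 kDa, in fractions you planned to discard. Keep them all.

First, use polarization with 2 nM probe to measure Kd for albumin, HRG, transferrin, HDL and LDL, with and without the palmitate.

Next, divide each carrier's binding-site concentration by its Kd to get a weight, w. Its share is roughly w/(1 + Σw). Omit albumin, use concentrations measured in the knockout, where many proteins roughly double, and total the shares for each elution window. For scale, 1 µM of a 4 nM binder has a weight of 250, ten times that of 0.1 µM LDL with the same Kd.

Then run whole plasma with free-probe and unconjugated controls, remembering that columns can lose short-lived complexes. Send the labelled fractions for proteomics, and reserve plasma for depletion and add-back. HRG is only a candidate, and your oligonucleotide may behave differently.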